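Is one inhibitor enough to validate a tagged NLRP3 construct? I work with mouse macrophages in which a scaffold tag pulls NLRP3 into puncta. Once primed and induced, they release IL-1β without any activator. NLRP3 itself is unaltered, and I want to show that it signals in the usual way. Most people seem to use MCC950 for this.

Use several. Constructs activated by forced clustering can keep signaling in MCC950, even when it is added before they are expressed. The likely cause is that clustering pries open the NACHT conformation the drug normally secures, although evidence is sparse and indirect.

Compare MCC950 with 0.1–0.5 µM RRx-001 and 1.5–6 µM CY-09, each relative to vehicle, and check cell health. Confirm MCC950 activity using ordinary NLRP3 plus nigericin. If the other drugs inhibit your fusion and a Walker A mutation inactivates it, the signal still runs through NACHT.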